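In agricultural soil, many abundant nrfA OTUs that differ between treatments are classified only as Bacteria against FunGene's plain organismal lineages. The usual approach therefore leaves you unable to name many of the OTUs you most want to interpret. A reference database labeled by gene clade leaves far fewer unclassified, although it is not established that its names are more accurate.

A possible explanation is that nrfA's history conflicts with organismal taxonomy, so that one taxon occurs in several gene clades and plain labels confuse the classifier. This is not established, and the gain could instead come from the clade database holding closer references, such as soil clones. Use a database with both clade labels and close references, which covers either cause.

First, gather nrfA references with established clade assignments. Include environmental clones that fall within those clades, especially from soil, and pad their missing ranks.

Second, prefix every rank of each lineage with its clade, following the pattern `CladeX_Bacteria;CladeX_Phylum;CladeX_Class;CladeX_Order;CladeX_Family;CladeX_Genus;`. Take the clade from the gene sequence's assignment, never from the organism's name.

Third, classify your OTU representatives with the Wang method in mothur's classify.seqs. A cutoff of 50% is workable, though not shown to be the best. It measures bootstrap support rather than sequence identity.

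Finally, report each OTU's clade with its deepest supported taxon. Expect some OTUs to remain unclassified and others to match only a clade's clones. Report the latter as clade-only calls, since they do not identify an organism.

The benefit is known for abundant, treatment-responsive nrfA OTUs in one agricultural soil setting. It is not established for rare OTUs, exact sequence variants, or other genes, habitats or classifiers. Broad treatment trends are similar with either database, so the gain is in naming. Your usual database remains appropriate when it already names the OTUs you need reliably, or when your analysis uses no names.

In another system, classify your OTUs at one cutoff against your usual database and a curated set with and without prefixes. Measure errors with known sequences withheld from all three, and count clade-only calls separately. If the usual database reliably names the OTUs you need, keep it. If the unprefixed set supplies the gain, reference content is responsible, so use those references. If prefixes add further names without more errors, the labels help, so keep them. If neither helps, seek closer references.

For soil nrfA, use the clade-labeled database from the start. For another diverse gene, switch if this comparison shows a gain.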